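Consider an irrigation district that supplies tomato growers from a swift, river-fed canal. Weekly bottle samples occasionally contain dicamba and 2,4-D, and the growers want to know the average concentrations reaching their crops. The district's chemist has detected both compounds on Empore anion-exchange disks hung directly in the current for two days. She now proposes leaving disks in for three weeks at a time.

An exposure must end while the sampler can still be processed. Uncovered disks in fast water may begin to deteriorate after roughly a week, and purifying the extract cannot compensate for a disk too damaged to handle. They are suited to detection over one to four days. The one-week figure has narrow support and no established cause, so check spare disks in the canal.

For longer averages, proceed as follows.

1. Cover each conditioned disk with a 0.2 µm polyethersulfone membrane.
2. Expose the assemblies to spiked canal water at realistic flow and temperature, retrieving replicates at intervals. Renew the water before about 10% is cleared, measuring concentrations before and after.
3. Fit the accumulated mass to M(t) = M∞(1 − exp(−kt)). The half-time is ln(2)/k.
4. Regress mass on time up to the half-time, and divide the slope by the mean water concentration to obtain the sampling rate, Rs.
5. Calculate field averages as M/(Rs × t).

Protection does not ensure linear uptake, since half-times can still be as short as six days. Overlong exposures underestimate a steady concentration, so the district should span its three weeks with consecutive, shorter deployments.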